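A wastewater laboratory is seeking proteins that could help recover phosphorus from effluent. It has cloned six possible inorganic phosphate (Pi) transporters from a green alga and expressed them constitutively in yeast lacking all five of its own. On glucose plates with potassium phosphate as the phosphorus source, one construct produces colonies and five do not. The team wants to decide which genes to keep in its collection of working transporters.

Question 1. Should the team discard the five genes that gave no colonies?

It should retest them first. These plates reveal only proteins that can satisfy the yeast's full phosphorus requirement. With 1 mM glycerol-3-phosphate (G3P), an organic source, the host can grow modestly, and a weak transporter may add a visible increment. The decision needs results from both supplemented and unsupplemented plates.

Question 2. How should the retest be set up?

Combine phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8, leaving out galactose. Make two sets at 0, 0.1, 1 and 10 mM KH₂PO₄, with KCl keeping potassium equal. After cooling, give one set filter-sterilized G3P to 1 mM.

Culture the strains in selective medium with 1 mM G3P until OD₆₀₀ reaches 1. After washing and four hours of phosphorus starvation, set OD₆₀₀ to 0.5 and spot 5 µL from each tenfold dilution. Each plate also carries empty vector in both mutant and wild-type hosts, plus a known transporter in the mutant. Incubate at 28°C, examining the G3P set around day three and the other until day six.

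Question 3. What would justify keeping a gene?

Colonies on G3P are insufficient, because the empty-vector mutant forms them too. The candidate must outgrow that neighbor at Pi levels that distinguish the controls well. Doing so on Pi alone is most convincing. Doing so only with G3P points to weak transport, unless the advantage is just as large without Pi.

Follow up with three or more biological replicates in liquid containing 1 mM G3P and 1 mM Pi. Look for gains over the vector in both growth across about 28 hours and total phosphorus per dry mass in washed cells taken at OD₆₀₀ 1. The supplement's track record is short and its dose unoptimized, so verify promising genes by radiolabeled Pi uptake. Performance in the alga or in effluent needs separate testing.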